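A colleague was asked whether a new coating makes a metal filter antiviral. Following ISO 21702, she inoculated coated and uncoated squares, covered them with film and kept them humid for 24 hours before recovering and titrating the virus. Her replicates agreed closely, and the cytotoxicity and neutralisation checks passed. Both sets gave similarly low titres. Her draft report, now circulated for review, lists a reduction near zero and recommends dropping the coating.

Calling this coating inactive could discard one that works. Her subtraction measures only improvement over the metal, and the metal may be active too. Even bare stainless-steel filter can cut recoverable coronavirus OC43 by four log or so during a day of wet contact. Neither close replicates nor her passed checks would expose that. She should repeat the test as follows.

1. Inoculate at least three empty sterile plastic dishes alongside the squares, with identical inoculum, film, incubation and recovery. This addition matters most, because it separates the metal's effect from natural decay. Also recover extra uncoated squares immediately.

2. Calculate mean log₁₀ titres per cm² for that baseline (U₀) and for incubated plastic (P), uncoated metal (U) and coated metal (C).

3. Report background decay as U₀ − P, substrate activity as P − U, the coated article's activity as P − C and the standard reduction as U − C.

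4. Compare the absolute titres with the detection limit, and the incubated controls with the standard's minimum recovery. If U lies far below P, suspect the metal. If both have collapsed, shorten the exposure.

5. If the metal is active, retest by drying. Put 75 µL of virus on coated and uncoated 2.5 cm squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Credit U − C to the coating only if U now stays near P.

Her report should label P − C as a departure from the standard that may include a contribution from exposed metal. An active coated filter can still be worse than a bare one, and missing virus may have been retained as well as inactivated. Evidence for the steel effect is limited to one filter material, so she should check each virus, substrate and exposure separately.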